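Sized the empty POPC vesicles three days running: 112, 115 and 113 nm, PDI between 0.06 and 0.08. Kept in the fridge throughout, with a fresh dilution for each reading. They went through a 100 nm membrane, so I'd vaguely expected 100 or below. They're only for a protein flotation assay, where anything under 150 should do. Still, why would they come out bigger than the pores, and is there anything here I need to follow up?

Nothing is wrong, and there is nothing to follow up. Around 110 to 130 nm is normal for POPC extruded through a 100 nm membrane. Your readings agree within ordinary measurement scatter, a PDI below 0.1 indicates a narrow distribution, and you are comfortably under your 150 nm limit.

There are three reasons the number comes out above the pore size:

1. Fluid vesicles deform. They squeeze through the pores as elongated shapes and round up afterwards, so their final diameter can exceed the pore's.
2. Dynamic light scattering favours larger particles. They scatter much more light, so the intensity-weighted mean sits above the average you would get by counting vesicles.
3. The pore size is nominal. Real pores vary somewhat, and the membrane doesn't impose a sharp cutoff.

Go ahead with the flotation assay. Keep the vesicles in the fridge, avoid freezing them, and aim to use them within about a week. Size them again only if they turn cloudy or you keep them much longer. When you set up the gradient, include a protein-only control, so you can be sure that protein in the top fraction got there by binding vesicles.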